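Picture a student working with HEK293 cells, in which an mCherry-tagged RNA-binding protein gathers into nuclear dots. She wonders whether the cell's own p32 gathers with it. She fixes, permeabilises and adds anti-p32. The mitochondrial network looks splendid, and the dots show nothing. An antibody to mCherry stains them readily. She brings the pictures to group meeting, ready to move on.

What has she never seen? Her p32 antibody detecting p32 inside a dot. Anti-mCherry got in, but p32's epitopes could still be covered. So she must supply a known positive: GFP followed by p32, minus roughly the first 75 residues, which would direct it to mitochondria. She repeats her stain, reading it in far-red. If her dots glow green and the antibody follows, her negative gains meaning. If it labels fusion everywhere except those dots, she cannot judge recruitment. We don't know how often antibodies fail this way, so test yours.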